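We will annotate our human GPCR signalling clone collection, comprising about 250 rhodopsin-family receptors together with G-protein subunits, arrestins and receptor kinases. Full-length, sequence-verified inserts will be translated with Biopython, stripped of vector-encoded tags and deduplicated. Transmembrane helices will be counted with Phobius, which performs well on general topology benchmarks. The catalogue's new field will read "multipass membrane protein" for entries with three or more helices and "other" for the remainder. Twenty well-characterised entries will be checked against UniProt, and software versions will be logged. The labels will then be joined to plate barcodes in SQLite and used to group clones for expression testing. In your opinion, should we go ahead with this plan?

The useful question here is whether any step could push a protein across the three-helix boundary. Vector-encoded leaders and tags might add hydrophobic sequence, but we strip them. Truncations or frameshifts could remove helices, but the inserts are full length and sequence verified. Deduplication merges identical proteins, which would receive the same label anyway.

Next we consider what Phobius might do to these particular receptors. It predicts signal peptides as well as membrane helices, so it can mistake a first helix for a cleaved leader. It can also miss the relatively polar seventh helix of rhodopsin-family receptors, or merge neighbouring helices. Those errors would matter if we demanded exactly seven. With our threshold, a receptor called as five or six still gets the right label, and it would have to lose five of its seven helices to be misfiled.

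We then look for errors in the other direction. G-protein alpha and gamma subunits and several receptor kinases attach to membranes through lipid modifications, but these do not appear as membrane-spanning stretches in a sequence. The seven repeats of beta subunits form a soluble propeller, and arrestins are soluble proteins built largely from beta strands. A buried hydrophobic segment might occasionally attract one false call, but three in one protein is very unlikely.

Finally, we ask whether the labels claim more than we know. The "other" group will mix cytosolic and lipid-anchored proteins, but its name promises nothing about solubility, and separating them from receptors is sensible for expression testing. The twenty UniProt comparisons should expose a systematic translation or parsing mistake.

I would go ahead as planned. The two classes lie well to either side of the threshold, and I am very confident that the risk of meaningful misclassification is low.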